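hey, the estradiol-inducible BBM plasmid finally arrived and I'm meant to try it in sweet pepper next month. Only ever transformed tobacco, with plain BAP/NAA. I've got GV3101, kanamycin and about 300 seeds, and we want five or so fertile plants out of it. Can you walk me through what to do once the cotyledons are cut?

Dip the pieces for 10 minutes in GV3101 at OD600 0.3 with 100 µM acetosyringone, blot, and co-cultivate for two days in darkness.

Transfer to MS with 3% sucrose, 300 mg/L timentin, 100 mg/L kanamycin (confirm that's the plant marker), 10 µM estradiol and 1 mg/L TDZ, since BAP/NAA rarely gives usable pepper shoots. Keep at 25°C, replating weekly with fresh estradiol. Include uninduced and uninfected controls.

When embryos or buds appear, typically after four to eight weeks, withdraw estradiol and TDZ so they develop normally. Try 1 mg/L GA3 on stalled rosettes, then root on half-strength MS, confirm by PCR and acclimatise. If crowded embryos keep stalling, try limiting induction to an estradiol-soaked alginate bead on transgenic leafy tissue, though this is a guess for BBM.

Five plants is plausible but depends on cultivar, so split your seed into three batches, leaving room to adjust the induction time.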